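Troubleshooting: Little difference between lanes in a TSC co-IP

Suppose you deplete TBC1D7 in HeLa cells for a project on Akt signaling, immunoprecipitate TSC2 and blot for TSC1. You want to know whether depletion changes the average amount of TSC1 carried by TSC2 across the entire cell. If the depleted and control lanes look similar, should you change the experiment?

Keep the TSC2 pulldown. Subunit baits can mislead when the question concerns kinase-bound complexes. In Jurkat cells, for example, they miss the extra TSC1 that accompanies Akt after CBAP knockout.

Your question, however, covers all the TSC2 in the cell, and a TSC2 antibody samples that population. Akt would recover only a minor fraction of it.

Confirm the depletion, check that the IgG lane is clean, and divide TSC1 by recovered TSC2 using unsaturated bands. If replicate ratios match the controls, report no detectable change in overall TSC1 association.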